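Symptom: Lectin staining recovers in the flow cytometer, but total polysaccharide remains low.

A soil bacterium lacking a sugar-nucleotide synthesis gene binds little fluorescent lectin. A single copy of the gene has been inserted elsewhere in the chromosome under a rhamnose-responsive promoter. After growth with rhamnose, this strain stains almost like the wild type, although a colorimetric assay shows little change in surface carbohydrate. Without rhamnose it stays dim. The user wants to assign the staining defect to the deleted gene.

The usual approach compares induced and uninduced cells, but this changes their sugar supply along with gene expression. Rhamnose itself might restore staining. Neither a pathway map without a bypass nor low total carbohydrate excludes this, since a little surface polymer may bind detectable lectin.

Stain the wild type, the mutant with an empty insertion and the complemented mutant, each grown with and without rhamnose. If the induced empty-insertion strain stays dim, credit the gene. If it brightens partly, credit only the additional gain. If it brightens equally, retest using the native promoter.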